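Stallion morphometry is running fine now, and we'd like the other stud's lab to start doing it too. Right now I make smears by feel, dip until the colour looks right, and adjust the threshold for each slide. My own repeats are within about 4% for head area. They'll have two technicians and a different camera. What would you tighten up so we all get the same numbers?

I'd tighten the threshold first, since adjusting it by eye directly changes head area. A fixed rule only works with consistent staining and lighting, though, so write one protocol covering all three.

1. Standardise the smear. Use the same diluent, concentration and time from collection. Start with about 50 million sperm/mL and a 5 µL drop, spread at 30 to 45 degrees and air dried for a set time.
2. Replace dipping to colour with timed steps. Time several of your good runs and adopt those figures, including fixation and rinsing. Share a stain brand, ideally a lot, and replace baths on a schedule.
3. Match the imaging. Use the same objective magnification and aperture, ideally 100× oil, with Köhler illumination. Lock exposure, gain and white balance, turn off sharpening, aim for the same background brightness and save TIFFs.
4. Calibrate each camera with the same stage micrometer, in both axes. A 2% scale error becomes about 4% in area.
5. Use one automatic threshold rule, such as Otsu on a fixed colour channel, in the same software version or shared macro. Check it against your best slides, and remake slides that fail instead of adjusting them.
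6. Agree which cells count. Measure 100 to 200 heads per sample along a set path, with example pictures of what to reject.

Before starting, have all three of you measure the same images, then photograph the same slides, then prepare slides from about ten split ejaculates. The stage where disagreement appears tells you whether analysis, imaging or preparation needs work. Look at the differences between labs, since a high correlation can hide a steady offset. Agreement within about 5% is a reasonable target given your 4%.

If an offset persists, have one lab stain and read everything. Keep reference slides for periodic checks, and run some samples both ways yourself, because the new protocol may shift your numbers relative to your old records.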